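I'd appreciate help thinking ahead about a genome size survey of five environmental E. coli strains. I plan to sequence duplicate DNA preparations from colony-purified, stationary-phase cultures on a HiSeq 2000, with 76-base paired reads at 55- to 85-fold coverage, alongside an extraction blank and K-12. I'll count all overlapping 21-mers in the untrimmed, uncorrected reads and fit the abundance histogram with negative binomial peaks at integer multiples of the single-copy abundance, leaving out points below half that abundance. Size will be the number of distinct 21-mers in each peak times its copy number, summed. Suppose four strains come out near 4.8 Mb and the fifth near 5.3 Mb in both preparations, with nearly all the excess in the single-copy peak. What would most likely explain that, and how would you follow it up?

An extra 0.5 Mb in the single-copy peak means about half a million more distinct 21-mers, each seen about as often as ordinary chromosomal sequence. I want to see whether anything other than genomic DNA could supply those.

My first thought is sequencing error, since the reads are untrimmed. Each read yields 56 overlapping 21-mers, so the single-copy abundance would be about 40 to 63 without errors. An error rate of roughly 1% would spoil about a fifth of them, moving the peak to around 33 to 50. But the spurious 21-mers mostly occur once or a few times, far below the cutoff, while nearly all true ones stay in the peak. Because I am counting distinct 21-mers and fitting the peak position, that shift hardly alters the size. To add 10%, hundreds of thousands of particular errors would each have to recur dozens of times, in just one strain and in both preparations. I can dismiss that.

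Could it be foreign DNA? A second organism would usually form its own peak and contribute megabases. It would have to match chromosomal depth twice, after colony purification, which is unlikely, and the blank and K-12 would help expose a shared contaminant.

So I think the fifth strain really carries about 0.5 Mb more DNA, most likely prophages, genomic islands and perhaps large plasmids at about one copy per chromosome. Both sizes are ordinary for E. coli. I would confirm that K-12 comes out near 4.6 Mb, then assemble the reads, identify contigs absent from the other four strains, and check their depth and their phage, integrase and plasmid replication genes. The histogram cannot say where that DNA resides, so I would use long reads, or S1 nuclease pulsed-field gels, to separate chromosomal additions from plasmids.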